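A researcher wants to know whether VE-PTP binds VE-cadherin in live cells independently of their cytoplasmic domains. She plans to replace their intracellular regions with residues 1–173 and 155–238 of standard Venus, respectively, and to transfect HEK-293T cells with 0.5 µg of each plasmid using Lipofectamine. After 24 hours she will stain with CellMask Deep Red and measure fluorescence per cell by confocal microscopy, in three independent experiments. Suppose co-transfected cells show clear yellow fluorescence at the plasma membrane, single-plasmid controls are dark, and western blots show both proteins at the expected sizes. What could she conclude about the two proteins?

Split Venus fluoresces when its fragments meet and fold together. Fragments of standard Venus, including this overlapping pair, assemble readily without help, and assembly is essentially irreversible. Anchoring both in one membrane concentrates them and holds them at a similar depth. Over 24 hours of strong expression in HEK-293T cells, random collisions can therefore accumulate into a clear membrane signal even between unrelated proteins.

Her controls cannot distinguish this from binding. Each fragment is dark alone in either case, and the blots establish only that the fusions are made.

She can conclude that both proteins reach the plasma membrane with their fragments able to complement, but not that VE-PTP binds VE-cadherin without the cytoplasmic domains. To test that, she should pair each with an unrelated transmembrane protein carrying the same linker and complementary fragment, at matched surface expression. A substantially stronger signal from the real pair, especially at low expression, would support specific association. FRET or co-immunoprecipitation using constructs without split Venus could then confirm it.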